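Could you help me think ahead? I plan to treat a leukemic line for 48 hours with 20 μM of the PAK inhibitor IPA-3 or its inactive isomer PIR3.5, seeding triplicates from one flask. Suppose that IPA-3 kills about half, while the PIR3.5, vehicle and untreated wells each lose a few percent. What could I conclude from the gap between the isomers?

You are measuring against a compound presumed harmless, and such references can erase an effect when they produce it themselves. In splicing assays, a supposedly neutral insert that suppresses a splice site makes true suppressors seem inactive. Similarly, PIR3.5 kills far more HL-60 cells than IPA-3 does, so it has to earn its place in every line.

For that distortion to arise, however, the isomer must kill above background. Yours would match both vehicle and untreated cells in the same line, at the same density, dose and duration.

Go ahead with the ordinary comparison. You could report that IPA-3 kills about half of these cells and that PIR3.5's lack of effect argues against redox toxicity shared by the pair. As usual, that falls short of proving that PAK is the lethal target.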